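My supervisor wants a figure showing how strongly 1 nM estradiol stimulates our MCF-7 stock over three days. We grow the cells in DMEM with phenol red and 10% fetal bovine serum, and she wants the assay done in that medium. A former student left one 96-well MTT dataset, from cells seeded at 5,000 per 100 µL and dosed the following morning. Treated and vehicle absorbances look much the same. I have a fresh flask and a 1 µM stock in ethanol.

It is tempting to say that the receptor was already saturated, but this medium holds only about 7 pM estradiol, and phenol red does little. I am more suspicious of the crowded wells and the medium that was never changed. These cells secrete factors, still unidentified, that encourage growth while weakening the response to estradiol. Daily spikes, tenfold more hormone or a larger volume would not clear them. I have to remove the medium itself.

1. I will seed 1,000 cells in 100 µL per well and allow them to attach overnight.
2. Each day, I will mix 5 µL of stock into 5 mL of fresh, warm medium to give 1 nM, and prepare a vehicle tube with 5 µL of ethanol.
3. Working a few wells at a time to avoid drying, I will draw off essentially all the seeding medium and immediately deliver 100 µL of treatment down the wall.
4. I will repeat the whole exchange every 24 hours until readout, treating vehicle wells identically.
5. On the first run, I will include unchanged wells and the former student's density, with separate plates for days two and three. The method rests on one laboratory's work, mainly in larger wells, so I need to measure the gain in our stock.
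6. I will calculate (treated − blank)/(vehicle − blank) using each condition's own vehicle, and choose conditions where stimulation persists without confluence.
7. I will count cells in parallel wells to make sure the MTT difference reflects growth.

Replacement tends to slow the controls, so I will look under the microscope to distinguish that from cells lost to aspiration. To test my explanation, I can add one-fifth volume of filtered three-day conditioned medium at each change, against the same addition of fresh medium. The response should shrink if secreted factors are responsible. If we later need true estrogen deprivation, we will still need stripped serum.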